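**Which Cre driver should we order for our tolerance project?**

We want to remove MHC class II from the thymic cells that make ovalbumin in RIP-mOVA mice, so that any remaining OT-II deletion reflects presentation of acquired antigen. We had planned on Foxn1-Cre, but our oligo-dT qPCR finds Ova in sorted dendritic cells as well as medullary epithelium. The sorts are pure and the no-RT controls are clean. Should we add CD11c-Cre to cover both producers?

Hold the order until you know whether those dendritic cells contain sense Ova RNA. Oligo-dT also copies polyadenylated antisense transcripts, which yield the same PCR product and pass both your controls. You could end up disabling the very cells whose acquired antigen you want to study.

Broad qPCR positivity is expected in RIP-mOVA, whereas RIP-OVAhi signal is confined to mature medullary epithelium. Promoter identity and tolerance experiments therefore cannot choose your driver.

Take RNA from each subset and its nontransgenic equivalent. Prime one aliquot with the reverse primer for sense copies (S), another with the forward primer for antisense copies (A), and give a third enzyme alone. Quantify against standard curves, subtract the unprimed background, and calculate S and S/(S+A). Use tagged primers if background is high, and validate with sense RNA in situ hybridization plus cell markers.

If sense RNA is exclusively epithelial, keep your original plan. Antisense is only a candidate explanation, though. If dendritic cells contain sense RNA, consider RIP-OVAhi after verifying its restriction, remembering that its antigen is secreted.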